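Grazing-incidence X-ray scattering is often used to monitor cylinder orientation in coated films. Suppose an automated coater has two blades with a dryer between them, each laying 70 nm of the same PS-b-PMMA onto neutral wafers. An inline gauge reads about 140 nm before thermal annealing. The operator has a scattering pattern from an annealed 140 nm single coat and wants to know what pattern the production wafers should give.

Successive coats can retain their boundary long enough, apparently, to order separately, and the orientation chosen then can survive prolonged annealing. A reference matched only in total thickness may therefore give the wrong pattern.

Record scattering from an annealed 70 nm coat, and base the forecast on two such layers joining. If that coat has upright cylinders, expect fused upright cylinders and strong in-plane peaks. Compare production wafers with thick single coats after short and full anneals. Because this forecast can fail for a given polymer, confirm orientation and continuity in cross-section.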